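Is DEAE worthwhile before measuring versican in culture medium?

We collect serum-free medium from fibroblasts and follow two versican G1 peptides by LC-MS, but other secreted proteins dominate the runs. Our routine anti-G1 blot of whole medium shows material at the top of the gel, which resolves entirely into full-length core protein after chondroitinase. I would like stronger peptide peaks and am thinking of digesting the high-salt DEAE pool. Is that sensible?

Go ahead and use the high-salt pool. This step costs G1 signal when proteases have separated much of that domain from the glycosaminoglycan chains, as in aneurysmal aorta, because the freed fragments elute early. Your blot shows G1 on full-length, chain-bearing versican, so it should be retained while much of the other protein washes away. Locate the pool with a dimethylmethylene blue assay, then desalt, deglycosylate and trypsinise as usual. An equal peptide load of starting medium, digested the same way, will show how much you have gained.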